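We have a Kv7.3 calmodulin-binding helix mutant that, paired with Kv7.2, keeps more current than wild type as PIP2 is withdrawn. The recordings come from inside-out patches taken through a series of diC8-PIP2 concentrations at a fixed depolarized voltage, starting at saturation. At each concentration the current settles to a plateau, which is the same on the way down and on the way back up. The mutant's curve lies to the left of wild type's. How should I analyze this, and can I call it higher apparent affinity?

Yes, you can. Retained current is ambiguous when it is measured during a brief phosphatase pulse or receptor stimulation, because a slowly responding channel may lag behind the falling lipid even though it needs more PIP2. Those experiments need basal current densities and PIP5K rescue to establish the direction. Your currents reach the same plateau from either side at known concentrations, so lag cannot explain the shift, and ordinary concentration-response analysis applies.

Subtract leak, average the current over each plateau, and divide by the saturating current from that patch. Fit each patch with I/Imax = C^n / (EC50^n + C^n), where C is the diC8-PIP2 concentration and n is the Hill coefficient. Compare log EC50 between mutant and wild-type heteromers, treating each patch as one observation, and give a confidence interval for the difference.

If that interval supports a lower EC50, report higher apparent PIP2 affinity. Since EC50 includes gating as well as binding, avoid labeling it a dissociation constant. This conclusion needs no additional kinase experiment.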